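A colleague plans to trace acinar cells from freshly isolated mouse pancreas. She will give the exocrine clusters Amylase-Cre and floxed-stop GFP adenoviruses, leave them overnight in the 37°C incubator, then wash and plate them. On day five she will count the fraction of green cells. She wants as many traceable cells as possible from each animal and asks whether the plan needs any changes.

The step to reconsider is the warm night with virus. In fresh human exocrine clusters, this pair labels more cells after overnight exposure at 4°C than at 37°C, provided the cells are then plated warm. Her routine could therefore cost her traceable cells. The benefit isn't established in mice, so she should use her first preparation to choose the temperature.

She should divide the clusters between 4°C and 37°C overnight. Each temperature needs replicate wells with both viruses and replicate wells with the reporter alone. The dose used for human cells, a multiplicity of infection of 100 per virus, is a sensible start. Next morning she should wash all the clusters, seed them directly into tissue culture plates, and grow them at 37°C. Rewarming matters, as human cells left cold show almost no GFP.

On day five she should count the GFP-positive fraction, resolving any signal in the reporter-only wells before tracing. If those wells are dark and cold leads by more than the scatter between replicates, she should adopt 4°C. Otherwise she should keep 37°C.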